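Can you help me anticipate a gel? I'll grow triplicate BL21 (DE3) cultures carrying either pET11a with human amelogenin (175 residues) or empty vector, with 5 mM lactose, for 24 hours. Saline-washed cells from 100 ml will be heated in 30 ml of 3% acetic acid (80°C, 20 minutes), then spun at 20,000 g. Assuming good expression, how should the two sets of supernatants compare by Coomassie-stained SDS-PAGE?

During growth, lactose induces T7 polymerase and amelogenin accumulates inside the cells, where it remains through the saline wash. It then meets hot acid at roughly pH 2.5 to 3. The cell envelope becomes leaky, and most host proteins unfold, aggregate and later pellet.

Amelogenin could conceivably precipitate with them, but it is largely disordered, has no compact fold to lose, and dissolves well in dilute acid. Its many histidines become protonated, so the molecules repel one another and assemblies formed near neutral pH disperse. It should remain soluble during cooling and centrifugation, with some loss in the wet pellet.

Degradation is also possible, particularly at aspartate bonds, but extensive hydrolysis in such weak acid generally takes hours or longer. Twenty minutes at 80°C should leave most chains intact, while inactivating host proteases.

All three amelogenin supernatants should therefore show one dominant band at roughly 20 to 25 kDa (the actual mass is about 20 kDa), perhaps with faint smaller fragments. The empty-vector lanes should lack this band and be nearly blank, apart from weak host bands shared by both sets. Equal volumes should be loaded, with the samples neutralised if the loading dye turns yellow.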